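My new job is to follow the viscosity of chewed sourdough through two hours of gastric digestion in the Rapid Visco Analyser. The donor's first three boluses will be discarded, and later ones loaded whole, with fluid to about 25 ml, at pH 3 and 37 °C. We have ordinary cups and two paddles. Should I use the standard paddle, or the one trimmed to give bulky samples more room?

Chewing and salivation drift at the start of a session, but discarding three boluses allows for that.

What needs thought is whether room is desirable when a sample arrives in one piece. Something cohesive probably breaks up by being forced against a surface that stays still. Given a clear path, it just goes round with whatever is pushing it.

My bolus can already do that in an ordinary smooth cup, and trimming the paddle would probably make it easier. Breakdown would be delayed, and I'd attribute to sourdough a curve that partly reflected poor mixing, without knowing whether it read high or low.

I'll take the standard paddle, then, and make the gap tighter still. Three plastic baffles of 1 × 1 × 50 mm, fixed upright on the wall at equal spacing, will leave about 1 mm. Before the real runs I need to see that they stay attached in warm acid, that the paddle clears them and that it carries no lump. I should expect short spikes, probably from fragments caught in passing. I'll leave those unsmoothed and note when they stop, as a rough guide to how quickly the bolus disintegrates.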